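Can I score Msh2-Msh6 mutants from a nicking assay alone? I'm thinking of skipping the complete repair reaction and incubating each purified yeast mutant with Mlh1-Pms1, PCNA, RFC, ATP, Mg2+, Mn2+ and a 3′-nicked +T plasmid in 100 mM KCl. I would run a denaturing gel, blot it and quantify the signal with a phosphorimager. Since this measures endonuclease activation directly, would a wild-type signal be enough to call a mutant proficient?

Best answer: No, because a direct readout still reports only on the buffer you use. Msh2-Msh6-S1036P activates nicking and repairs fully at 100 mM KCl. At 140 mM its nicking is highly defective and its repair decreases, while wild type keeps working. Whether any other mutant does the same is unsettled, but your design would miss this one.

Above all, add a 140 mM set, with wild type next to each mutant at both concentrations. Make 100 and 140 mM the true totals in every tube by including the KCl carried in with proteins and diluents.

Keep the repair assay as well, at those same totals, with a no-Mlh1-Pms1 tube for background. For S1036P, nicking and repair agree once their salt is matched.

If wild type also fades at 140 mM, try a concentration between the two. A loss confined to the mutant should be reported as a salt-sensitive defect. With a match in both assays at both concentrations, you can say "proficient under these conditions" and quote the total KCl.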